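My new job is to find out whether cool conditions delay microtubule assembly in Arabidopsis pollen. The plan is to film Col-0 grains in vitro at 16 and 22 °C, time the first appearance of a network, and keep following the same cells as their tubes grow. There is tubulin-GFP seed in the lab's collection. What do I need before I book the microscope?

An Arabidopsis grain can contain microtubules and still look diffuse with tagged tubulin. That is true even of pollen isoforms under native promoters in their own mutants, so with our seed I could wrongly score “no network” at both temperatures. mCherry-EB1 fusions offer no way out, as they fail in grains and tubes alike.

I therefore want LAT52::mCherry-MBD, the MAP4 microtubule-binding domain, which labels both. A homozygous line of middling brightness works, and I'll compare mine with wild type for germination, growth, fertility and immunostaining.

Since these markers behave differently in different labs, our tubulin seed deserves a look. I'll put two or three lines beside MBD, viewing grains at 10 to 30 minutes and tubes at 2 hours. Filaments count only if 15 minutes in 1.5 μM oryzalin removes them while DMSO leaves them intact.

MBD starts out diffuse in dry grains and its earliest pattern is faint, so my endpoint will be the central cage. Unless our own lines pass at both stages, I'll time it with MBD.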